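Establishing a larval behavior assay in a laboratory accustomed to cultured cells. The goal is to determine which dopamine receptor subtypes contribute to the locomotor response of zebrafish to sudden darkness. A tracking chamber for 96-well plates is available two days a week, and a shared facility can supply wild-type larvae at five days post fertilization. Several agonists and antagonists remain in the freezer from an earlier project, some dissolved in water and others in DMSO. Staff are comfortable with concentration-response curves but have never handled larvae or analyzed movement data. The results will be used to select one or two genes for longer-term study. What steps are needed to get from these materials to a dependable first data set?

Establish a reproducible dark response in untreated larvae first, then test antagonists. Allow about six weeks.

1. Confirm animal approval, which is often required beyond five days, and learn handling from the facility.

2. Check the stocks and replace doubtful ones, especially readily oxidized apomorphine. Start with SCH-23390 for D1-like receptors and haloperidol for D2-like receptors, followed by the respective agonists SKF-38393 and quinpirole.

3. Using a wide-bore pipette, place one larva with an inflated swim bladder in each well with 300 µL of E3 medium. Test at 28°C, keeping age and time of day constant.

4. Track under infrared, with 30 minutes of acclimation in light followed by three cycles of 10 minutes dark and 10 minutes light. Activity should rise clearly in darkness. Run two untreated plates, checking for edge effects and comparing tracks with the video.

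5. Pilot each drug at 0.1, 1, 10 and 30 µM, added an hour before the first dark period. Match DMSO at 0.1% in every well, including those with water-soluble drugs. Randomize 12 to 16 larvae per group, with vehicle on every plate.

6. Use distance moved in darkness minus distance in the preceding light period as the primary measure, averaged per larva. Inspect both components, posture and touch responses to recognize sedation or toxicity.

7. Repeat informative concentrations with three independent clutches on separate days, including clutch in the statistical model. Plot before fitting, because behavioral curves are often biphasic.

8. Confirm hits with a chemically unrelated antagonist, and test whether they block the corresponding agonist.

Expect to identify a receptor family, since mammalian selectivity may not hold and several zebrafish receptor genes are duplicated. An inactive drug may also simply penetrate poorly. Shortlist genes using published larval brain expression, then test F0 crispants in the same assay before committing to one or two stable lines.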